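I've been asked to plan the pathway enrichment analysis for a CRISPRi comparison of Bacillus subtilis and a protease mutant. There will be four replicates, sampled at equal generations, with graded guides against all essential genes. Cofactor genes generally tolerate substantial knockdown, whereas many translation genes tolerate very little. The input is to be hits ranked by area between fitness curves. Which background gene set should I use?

Before choosing a background, I notice that each input value collapses a whole curve. A difference limited to one segment gets spread thinly across the rest. It reminds me of people timing events against a clock: rare, large errors from reporting the wrong event emerge from averaging as a modest overall shift.

For translation genes, both strains will be at the floor over most strengths. Greater sensitivity in the mutant could show only with the weakest guides, and area would largely erase it. My misses would cluster by pathway, so translation could look uninvolved whichever background I chose.

The hit list needs fixing first. I'll add the between-strain difference in fitted fitness at zero predicted strength, with intercepts unconstrained, and adjust for false discoveries across both sets of tests. The union of the two lists gets reported and goes into the enrichment. The background will be all genes scorable by either measure, leaving out as unresolved those whose weakest guides saturate in both strains.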